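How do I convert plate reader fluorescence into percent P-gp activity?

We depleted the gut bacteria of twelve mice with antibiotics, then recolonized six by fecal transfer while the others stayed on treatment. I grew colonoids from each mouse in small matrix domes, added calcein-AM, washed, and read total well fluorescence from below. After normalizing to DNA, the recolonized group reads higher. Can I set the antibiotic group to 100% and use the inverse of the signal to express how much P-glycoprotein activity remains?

No conversion will work on these readings. Your recolonized group could have less, equal, or greater P-gp activity.

The reader counts dye that esterases have activated, and introducing microbes can induce gut carboxylesterases strongly while also raising P-gp. It also sums cells and lumens together, and ordinary colonoids pump into their lumens. Normalizing to DNA fixes neither problem.

Adding inhibitor wells may not rescue the plate. In a simple model with hydrolysis h, pumping p, and passive escape d, the inhibited-to-vehicle ratio is 1 + p/(h + d), so faster hydrolysis again resembles weaker pumping.

Here is what I would do instead.

1. Test the colonoids themselves for esterase and P-gp expression, since changes acquired in the mouse may not survive passaging. Use your reader to obtain initial calcein-AM cleavage rates in lysates, per unit protein. Direct evidence that esterases explain results like yours is thin, so this check matters. The rates are only diagnostic and should not be used as divisors.
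2. Locate the pump by costaining P-gp and an apical marker.
3. Move each mouse's cells onto permeable inserts so that you can sample both sides, and confirm tight monolayers in both groups.
4. Switch to rhodamine 123, which fluoresces without enzymatic help. This change and the inserts matter most. Dose either chamber, with or without tariquidar, and read timed samples from the other against a standard curve.
5. Divide the linear slope of amount transported versus time by insert area and starting donor concentration to obtain permeability.
6. Calculate the efflux ratio as basolateral-to-apical permeability over apical-to-basolateral permeability. It should approach one with inhibitor.
7. Compare inhibitor-sensitive efflux with six mice per group, and follow up any mismatch with apical P-gp staining.

You can describe the existing plate as showing higher calcein fluorescence after recolonization, provided you add that the measurement cannot distinguish dye activation from export.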